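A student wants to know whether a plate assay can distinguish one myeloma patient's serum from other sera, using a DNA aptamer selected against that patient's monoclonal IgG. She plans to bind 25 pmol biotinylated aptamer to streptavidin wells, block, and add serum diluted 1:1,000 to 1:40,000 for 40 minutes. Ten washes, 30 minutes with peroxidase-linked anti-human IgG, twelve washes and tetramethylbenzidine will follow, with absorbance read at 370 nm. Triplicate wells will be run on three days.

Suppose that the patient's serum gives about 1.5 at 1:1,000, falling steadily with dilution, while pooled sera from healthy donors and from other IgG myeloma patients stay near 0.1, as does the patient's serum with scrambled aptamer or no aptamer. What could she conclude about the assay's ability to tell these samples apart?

This format comes from the sandwich ELISA, which relies on a capture reagent that survives the sample, holds its target through washing and brings little else with it. Antibodies usually manage that, so it is worth asking whether a DNA aptamer does too. Serum nucleases can degrade DNA, and its fold depends on the buffer. But serum diluted at least a thousandfold has little opportunity to do damage in 40 minutes, and a signal of 1.5 that titrates shows that enough aptamer remains functional.

You might wonder whether 22 washes flatter its specificity by stripping away weakly bound serum components. They probably do remove such material, but that is how the assay is meant to work, and every sample gets the same treatment. It would matter if she claimed equal specificity in solution or in a wash-free sensor. It does not undermine discrimination by this protocol.

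The other possibility is that the patient's serum simply contains more IgG, or IgG that sticks to DNA or the plate. That would have to explain a roughly fifteenfold difference in raw absorbance. Yet the same serum stays at background with scrambled aptamer or none, and the myeloma pool, which should also be rich in IgG, stays at background with the real aptamer. General stickiness is therefore a poor explanation. Reading at 370 nm is also appropriate for the blue, unstopped TMB product.

She could conclude that, under these conditions, the assay clearly distinguishes this patient's serum from both pools, with a response that depends on serum concentration and aptamer sequence. Recognition of the patient's monoclonal IgG is much the likeliest explanation. The useful dilution range extends as far as the signal stays clearly above the controls. Since pooling dilutes each donor's antibody, a broader claim about distinguishing this patient from every other individual would need sera tested separately.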